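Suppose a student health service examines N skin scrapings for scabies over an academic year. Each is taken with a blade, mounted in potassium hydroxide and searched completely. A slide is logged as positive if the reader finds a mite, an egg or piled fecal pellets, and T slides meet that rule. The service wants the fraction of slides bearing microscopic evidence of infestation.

A mite reaches the slide whole or cut, and an egg arrives complete or broken by hatching. Some number of slides, F, therefore carry only fragments, without pellets. If readers treat these as debris, T excludes them however complete the search.

The desired fraction is thus (T + F)/N, and T/N falls short by F/N. F might reach a third of T + F, but that estimate is weakly established, so measure it. Give separate columns to mite fragments (legs, mouthpart pieces, body pieces) and shell fragments (split shells, halves, and slivers or scraps confirmed by a second reader). Report both fractions.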